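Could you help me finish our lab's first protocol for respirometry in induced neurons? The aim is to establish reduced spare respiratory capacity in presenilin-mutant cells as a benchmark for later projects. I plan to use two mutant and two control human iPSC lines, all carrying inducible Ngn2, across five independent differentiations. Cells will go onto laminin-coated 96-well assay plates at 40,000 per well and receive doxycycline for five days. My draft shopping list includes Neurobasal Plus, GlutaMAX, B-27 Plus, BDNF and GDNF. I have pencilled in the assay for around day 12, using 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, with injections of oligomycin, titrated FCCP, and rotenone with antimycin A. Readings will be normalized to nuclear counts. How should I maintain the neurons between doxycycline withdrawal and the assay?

The obvious choice is Neurobasal Plus with everything on your list. It should give you healthy neurons, but you also need a medium in which a real mutant deficit can appear.

Suppose the genotypes came out identical. B-27 formulations contain antioxidants, and oxidative stress is one plausible route from mutant presenilin to reduced respiratory reserve. A week in a strongly protective supplement might therefore suppress your phenotype, and an hour in assay medium would be unlikely to undo that. Labs differ on whether they see such suppression, but nothing in your design excludes this risk. However, removing antioxidants can injure young neurons, so a deficit seen only without them would indicate a conditional vulnerability.

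High maintenance glucose could also favor glycolysis, but titrated FCCP with pyruvate and glutamine forces respiration toward its limit, so I would keep a Neurobasal base. Day 12 is early, which would limit the meaning of a negative result without invalidating a positive one.

Now suppose the mutants came out lower. Nuclear counts account for unequal cell numbers, titrating FCCP for each line handles unequal uncoupler sensitivity, and five differentiations address batch effects. Nuclear counts would not, however, distinguish neurons from unconverted or dead cells. Two lines per genotype also leave genetic background as a possible contributor, so the benchmark will apply to these lines.

I would use standard Neurobasal with GlutaMAX, standard B-27, and 10 ng/mL each of BDNF and GDNF at doxycycline withdrawal. On day 7, switch gently but thoroughly to the same medium made with B-27 minus antioxidants, then give half changes on days 9 and 11 and assay on day 12. Buy these matched supplements in place of B-27 Plus, so that antioxidants are the only difference between them.

Take two precautions. Keep half of each line's wells on antioxidant-containing B-27, on the same plate and feeding schedule, and stain sister wells for viability and a neuronal marker to confirm that you are comparing similar living populations.

I expect any deficit to be clearer without antioxidants. I am only moderately confident of that, and less sure that your particular mutations will produce one by day 12.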